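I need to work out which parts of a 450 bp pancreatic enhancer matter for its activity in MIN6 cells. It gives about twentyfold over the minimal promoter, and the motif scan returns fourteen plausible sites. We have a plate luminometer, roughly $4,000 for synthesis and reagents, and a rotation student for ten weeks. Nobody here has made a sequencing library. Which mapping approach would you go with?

I'd use a synthesized block substitution scan with a dual luciferase readout. Twentyfold gives you plenty of range, and learning to make libraries for a massively parallel assay could consume the whole rotation.

Replace consecutive 20 bp blocks with transversions, giving about 23 constructs, and make fourteen more with three or four core bases changed in each motif. The blocks find what the motif scan missed, and substitution preserves spacing. Rescan each design for newly created sites.

Gene fragments at roughly $40 to $50 each should leave about half the budget for Gibson assembly, sequencing and assays. Get a quote for cloned constructs too, since they save the student weeks.

In 96-well plates, start with 100 ng reporter, 5 to 10 ng TK-Renilla and about 0.3 µl Lipofectamine 2000 per well, reading at 48 hours. Run triplicate wells on three days, with wild type and minimal promoter on every plate. MIN6 cells transfect modestly, so optimize while the DNA is being made and keep passage and glucose consistent.

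Allow four weeks for construction, three for screening and three for retesting hits with fresh preps and different substitutions. Before calling a site essential, also delete it along with its surrounding sequence, since it may be needed only when its neighbors are present, for example to offset a repressor. If single changes do little, mutate sites for the same factor together. If quotes run high, use fifteen 30 bp blocks. A pooled assay with a collaborator is better only if you need single-base resolution.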